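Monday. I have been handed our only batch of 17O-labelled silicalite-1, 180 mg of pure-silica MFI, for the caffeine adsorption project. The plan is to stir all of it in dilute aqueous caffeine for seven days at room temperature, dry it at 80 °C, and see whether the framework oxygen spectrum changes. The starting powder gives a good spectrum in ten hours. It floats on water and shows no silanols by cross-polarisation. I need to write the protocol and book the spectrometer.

I should keep the labelled batch dry and do the adsorption work on unlabelled silicalite, committing only a small labelled portion to the oxygen spectrum. A powder that floats and has no detectable silanols still exchanges oxygen with liquid water. The pores need not fill. A little water gets in, and Si–O–Si bonds break and re-form within hours, so ordinary water will carry off my label.

How much will go? The exchanged fraction is f = (x − x0)/(xw − x0), where x0 and x are the framework's initial and final 17O fractions and xw is that of the excess water. For MFI stirred for a week, I should allow about a third. That leaves 1 − f, or two thirds, of the signal per milligram. Matching the signal-to-noise ratio takes 1/(1 − f)² times the scans, so ten hours becomes nearly a day. I could easily have blamed the weaker signal on caffeine.

This estimate is rough, is inferred from label uptake, and may vary between preparations. I cannot scale it by days either, because exchange can level off within about a week. I will measure it as follows.

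1. I will give the small portion exactly the planned duration, stirring and drying, alongside a portion in plain water.
2. I will weigh the dried powders and record short-flip-angle 17O MAS spectra of them and of the untouched solid.
3. I will compare intensities per scan and per milligram of zeolite with a dry standard of known enrichment, allowing several percentage points of uncertainty.
4. I will use triple-quantum MAS, which excludes mobile water, to confirm that the remaining label is in Si–O–Si sites.
5. I will check damage by 29Si NMR and diffraction. Both can look unchanged after heavy exchange, so neither can vouch for the label.

The final booking can wait for those intensities.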